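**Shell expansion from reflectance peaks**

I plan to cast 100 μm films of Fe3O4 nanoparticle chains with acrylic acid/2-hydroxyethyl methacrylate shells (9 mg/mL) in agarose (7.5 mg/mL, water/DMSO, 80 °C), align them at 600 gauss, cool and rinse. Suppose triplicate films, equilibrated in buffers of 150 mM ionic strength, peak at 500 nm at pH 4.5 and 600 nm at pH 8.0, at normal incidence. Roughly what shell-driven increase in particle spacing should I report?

At normal incidence I expect the first-order peak to follow λ = 2nd, where d is the centre-to-centre spacing along the aligned chains. The wavelength ratio gives the spacing ratio provided the effective refractive index and chain orientation stay about constant.

Could the index account for the shift? It would need to rise by 20%, whereas the rinsed film is about 98% water in both buffers. Swelling would, if anything, lower the local index slightly, changing my estimate by perhaps a few percentage points.

I also consider whether the agarose could be swelling or letting the chains tilt. It is nearly neutral and barely changes volume over this pH range at matched ionic strength, and once set it holds the alignment. Any restraint it places on the shells is already included in the measured spacing. Ionisation of acrylic acid between pH 4.5 and 8.0 readily explains the red shift.

I would report a shell-driven increase in spacing of about 20%. Taking n as roughly 1.34, that is from about 187 nm to 224 nm, or roughly 35 to 40 nm per particle repeat, for the chains as embedded in the film.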